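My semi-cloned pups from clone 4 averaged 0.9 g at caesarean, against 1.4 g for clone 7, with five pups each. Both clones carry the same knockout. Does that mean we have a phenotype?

No, not yet. Both clones carry the knockout, so the gap points to a clone difference. The likeliest is imprint loss in clone 4, since 0.9 g is typical of growth-retarded semi-cloned pups, while 1.4 g is about normal.

- Run COBRA or bisulfite sequencing at the H19 DMR and IG-DMR on both clones and any saved pup tissue. Lower methylation in clone 4, especially at H19, would support this.
- Compare gestational age and litter size, particularly if each group came from one recipient.
- If those match, check copy number and the edited allele in each clone.

To test the gene, compare three or more well-methylated knockout clones with passage-matched controls, or breed from clone 7 and weigh littermates. Remember that the pups are only heterozygous if the oocytes were wild type.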